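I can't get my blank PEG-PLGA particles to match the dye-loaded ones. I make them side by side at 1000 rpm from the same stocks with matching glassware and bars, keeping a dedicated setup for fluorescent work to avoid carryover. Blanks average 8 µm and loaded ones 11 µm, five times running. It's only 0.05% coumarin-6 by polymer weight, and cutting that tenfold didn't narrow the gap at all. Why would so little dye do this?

It probably isn't the dye, because a tenfold cut should have narrowed the gap. The loaded batches are also always made on the dedicated setup, so I'd suspect that, especially its stirrer. Different models at the same setting can produce a gap this large, and it would repeat in every run.

1. The two stirrers may run at different speeds while both read 1000 rpm. Check both under load with a tachometer or slow-motion video of a marked bar. Even a close match won't clear them, since speed alone doesn't capture the agitation that breaks up the droplets.
2. The bar may be coupling differently. A weaker magnet, raised vessel or off-center position can cause wobbling or skipping, so match the height and centering.
3. The stations may differ in temperature or cleaning. A warm plate changes evaporation, and detergent residue changes droplet breakup, so measure both liquid temperatures and wash both sets alike.

To settle it, run a blank on each setup side by side, treating the one from the fluorescent station as a sizing sample only. If you still get 8 and 11 µm, the equipment is responsible, and swapping just the plates will show whether it's the stirrer. If both give 8 µm, look at how the dye goes in, particularly any carrier solvent or extra handling that stayed constant when you cut the dose.

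For matched batches, make both on one plate, blank first, and keep separate glassware and bars to prevent carryover.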